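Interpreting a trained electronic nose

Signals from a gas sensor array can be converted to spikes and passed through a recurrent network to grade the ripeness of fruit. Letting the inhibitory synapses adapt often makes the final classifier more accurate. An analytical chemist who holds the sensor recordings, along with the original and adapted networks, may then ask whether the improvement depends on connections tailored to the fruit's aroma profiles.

The appropriate reference is an untrained network with the adapted network's balance of excitation and inhibition. Adequate inhibition keeps firing irregular and asynchronous, and this can provide nearly the entire benefit. Scrambling the adapted weights makes a poor blank, because neurons fed by the most responsive sensors may lose the inhibition that restrained them. Failure then shows only that those weight values need their arrangement.

To prepare the reference, divide mean inhibitory charge per spike by mean excitatory charge, obtaining g. Sample weights from the original distribution and scale the inhibitory ones by g_adapted/g_original. Thus, if g tripled, triple them. Present the same recordings with adaptation disabled.

Verify that activity resembles the adapted network's, and vary g if it does not. Rates under 20 Hz, interspike interval coefficients of variation of 0.8–1.5, and mean correlations under 0.05 are rough guides.

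Train separate classifiers, score unseen fruit, and calculate (adapted − reference)/(adapted − original) over several seeds. A value near zero means that balance suffices. Finer ripeness grades may depend more on structure and need their own comparison.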